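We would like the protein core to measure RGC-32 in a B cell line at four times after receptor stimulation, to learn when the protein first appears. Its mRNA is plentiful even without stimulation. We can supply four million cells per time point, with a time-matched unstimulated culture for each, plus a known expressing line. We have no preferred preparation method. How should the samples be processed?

Drift in the cultures is the usual concern with a time course, and your matched controls answer it. We are more cautious about the words "first appears". A rising quantity seems to begin when it crosses the detection threshold, and poor recovery delays that crossing. If your early samples hold a little RGC-32 and we extract only part, you would report a late onset for a protein that was present from the start.

Our default would be direct lysis in 4% SDS, but this underreports RGC-32 in B cell lines. With 300 mM NaCl added, strong bands get stronger and blank lanes can prove weakly positive. The salt may weaken ionic associations, and we can't predict the size of the gain.

Please first send two equal pellets each of unstimulated cells and the known expresser, washed twice in cold PBS. We will lyse them with and without 300 mM NaCl, using 200 µL per four million cells, and process them identically. Because salt can distort lanes, we will quantify whole bands at unsaturated exposures. If the gain is reproducible, we will prepare the entire time course with salt.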